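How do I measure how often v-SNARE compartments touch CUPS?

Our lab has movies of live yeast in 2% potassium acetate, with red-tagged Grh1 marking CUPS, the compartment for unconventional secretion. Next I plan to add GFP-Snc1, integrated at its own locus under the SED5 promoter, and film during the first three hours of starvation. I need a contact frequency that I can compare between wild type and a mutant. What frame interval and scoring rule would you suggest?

Switch to GFP-Snc2 before you count any contacts. With that promoter, Snc1 loses its foci in nearly all starved cells, and tandem GFP will not rescue it. Both strains could score near zero simply because the structures are invisible. Snc2 stays bright when given one N-terminal GFP at its own locus under the same promoter.

Record whole-cell stacks roughly every ten seconds, both early and late in starvation, and keep the movie length fixed. First report how many cells have foci in each color. Then apply one distance cutoff to both genotypes, and divide cells showing a contact by all cells filmed. Expect brief contacts in a minority of wild-type cells, very roughly one in ten. That guide comes from a single background, so establish your own baseline.

To learn whether the larger Snc2 puncta are trans-Golgi network, check their overlap with Drs2-3xmCherry in a companion strain. Drs2 is embedded in the membrane, while clathrin and PI4P sensors come off during starvation.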